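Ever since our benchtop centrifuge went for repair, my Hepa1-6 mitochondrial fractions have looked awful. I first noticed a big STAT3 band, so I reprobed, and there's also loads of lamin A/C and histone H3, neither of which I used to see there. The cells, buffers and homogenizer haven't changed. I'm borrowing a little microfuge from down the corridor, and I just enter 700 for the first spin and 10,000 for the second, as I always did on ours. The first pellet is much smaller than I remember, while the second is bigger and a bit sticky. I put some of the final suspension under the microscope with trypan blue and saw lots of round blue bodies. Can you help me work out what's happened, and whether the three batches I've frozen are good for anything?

The borrowed microfuge is almost certainly reading your numbers as rpm, whereas yours was set to g. In a small rotor, 700 rpm is only about 40 g, which leaves most nuclei and many unbroken cells in suspension. At 10,000 rpm you get roughly 7,000 to 9,000 g, so they come down with the mitochondria. That explains the small first pellet, the sticky second one (DNA), the lamin and H3, and the blue bodies, which are nuclei.

Check the display for an rpm/rcf toggle, then make these changes:

- Select rcf, or convert using g = 1.118 × 10⁻⁵ × radius in cm × rpm². For a 7 cm radius, you need about 3,000 rpm and 11,300 rpm.
- Spin at 700 g for 10 minutes, transfer the supernatant without disturbing the pellet, and repeat.
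- Check a drop with trypan blue. Once it is essentially free of nuclei, spin at 10,000 g for 10 to 15 minutes.
- Work in the cold room if the microfuge isn't refrigerated.

The first pellet should return to its old size straight away, and lamin and H3 should disappear from the mitochondrial lane. If the machine was already set to g, suspect its speed control and borrow another.

The three frozen batches can't support any claim about mitochondrial STAT3, because nuclei and unbroken cells could account for the whole band. They're also unreliable for measurements normalized to mitochondrial protein. I wouldn't try to clean them up, since freezing and thawing damages both organelles and releases chromatin that sticks to everything.

They are still useful for testing antibodies, as positive controls for nuclear contamination, or for simply detecting an established mitochondrial protein. Sonicate or treat with nuclease before loading to reduce the viscosity. Relabel them as crude pellets, flag any data collected since the swap, and make fresh preps for the real experiments. A faint STAT3 band in those needn't mean failure if H3 and lamin are absent, as a little STAT3 can associate with mitochondria.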